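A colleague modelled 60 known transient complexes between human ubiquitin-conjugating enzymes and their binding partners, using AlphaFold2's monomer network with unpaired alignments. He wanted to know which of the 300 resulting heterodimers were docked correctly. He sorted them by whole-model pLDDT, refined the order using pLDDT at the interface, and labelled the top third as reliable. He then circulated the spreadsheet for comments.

Re-sort the pool by the interaction energy between the chains, calculated after constrained relaxation. Use Rosetta FastRelax with backbone and side chains tethered to their original positions and ramping switched off, so that clashes ease while poses stay put. Follow with InterfaceAnalyzer under REF15, putting the most negative cross-interface energies first. About −16 Rosetta units or lower suggests correct docking.

His first sort mostly measured folding, and misdocked chains usually fold well. His second was more useful, but interface pLDDT is only about as good as pTM here. It recognises excellent models while separating moderately accurate ones from failures less cleanly. Energy probably does better because the partners in failed models often just graze each other.

He should keep interface pLDDT as supporting evidence, averaged over residues within 4 Å of the partner and set to zero without contacts. Values above about 84 are reassuring, but good-energy models with moderate values should stay. Because reports from other labs are mixed, he should test both rankings and the cutoffs on related solved complexes before relabelling.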